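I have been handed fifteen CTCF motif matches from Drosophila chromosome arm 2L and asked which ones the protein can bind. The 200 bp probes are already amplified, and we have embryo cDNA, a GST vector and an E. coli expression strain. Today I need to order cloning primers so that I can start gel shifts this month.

My primers should span the whole coding sequence. Cloning just the eleven zinc fingers is tempting, but they can miss sites that complete fly CTCF binds, so every blank lane would be inconclusive. Bacteria can make active full-length GST-CTCF, and if it degrades I will try cooler induction first. I will check that the roughly 120 kDa fusion is intact, start at 0.2 µg, and include GST alone and unrelated DNA. I will reject a match only if it stays unshifted across a full-length titration that shifts a known site.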